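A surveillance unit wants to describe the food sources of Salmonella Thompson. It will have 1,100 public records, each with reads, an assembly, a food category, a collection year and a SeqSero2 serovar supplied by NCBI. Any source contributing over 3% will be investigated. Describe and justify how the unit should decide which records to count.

The records arrive already classified by an outside pipeline. Ready-made classifications may not survive repetition, and if those that fail are alike, they create a false pattern which a larger sample won't dilute.

About 5% of stored serovar calls can be contradicted locally, mostly in favour of one relative. This is unexplained, and Thompson's figure must be measured. A relative concentrated in one food could nevertheless lift that food over the threshold and prompt a needless investigation.

The unit should regard NCBI's SeqSero2 result and its own as separate evidence. It should retype every record with SeqSero2, bettercallsal and SISTR, withhold probable mixtures, and group disagreements by antigen. Each group needs a tree of that antigen's locus, including references and undisputed isolates, and clustering of both cgMLST profiles and gene content. The cgMLST serovar label cannot arbitrate, because a relative with different antigens may have Thompson as its nearest reference. Groups rejected by local calls, tree and clustering together are excluded, and source shares are calculated with and without any unresolved ones.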